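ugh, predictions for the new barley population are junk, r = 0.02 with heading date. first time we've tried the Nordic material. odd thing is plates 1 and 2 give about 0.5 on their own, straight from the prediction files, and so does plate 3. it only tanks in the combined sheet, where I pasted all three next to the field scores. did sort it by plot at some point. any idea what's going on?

My bet is that the sort or paste separated predictions from their field scores. Getting 0.5 from the original files means the model is working on the Nordic material.

To check, calculate r for each plate within the combined sheet.

- If those are now near zero too, the rows are scrambled. Either only some columns got sorted, or predictions in plate order went beside scores in plot order. Rebuild from the original files, joining on line ID with XLOOKUP or merge in R, and check for duplicate and unmatched IDs. Re-sorting won't undo it, and take the field scores fresh too.
- If they're still around 0.5, an offset between plates is cancelling the correlation. Plot predicted against observed, coloured by plate, and you should see separate clouds. Check whether one file includes the trait mean while the others are deviations, and whether all heading dates count from the same day. Then predict all three plates in one run with the same marker coding and centring.

If an offset survives that, see whether the plates hold different families or were scored in different trials. In that case, adjust the scores for trial and report accuracy within family.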